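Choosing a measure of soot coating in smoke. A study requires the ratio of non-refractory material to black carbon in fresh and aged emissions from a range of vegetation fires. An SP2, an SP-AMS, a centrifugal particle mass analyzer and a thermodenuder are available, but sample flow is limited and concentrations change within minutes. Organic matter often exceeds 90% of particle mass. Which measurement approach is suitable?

Use the centrifugal particle mass analyzer (CPMA) in series with the SP2. The CPMA selects total particle mass and the SP2 measures the black carbon in each particle, so the difference gives coating mass without assuming a shape or density. It also excludes soot-free organic particles, which can dominate a bulk ratio in this smoke.

Dry, dilute and neutralize the sample. The SP2 needs only about 0.12 L/min. Step through three to five masses spanning roughly 1 to 30 fg, at 20 to 30 seconds each, and correct for multiple charging. If the smoke changes faster than that cycle, hold one mass or sample from a filled chamber. Keep dilution consistent, because coatings evaporate.

For faster coverage, bypass the CPMA and use the SP2's leading-edge scattering fits, checked against the tandem results. The SP-AMS is better when coating chemistry matters, but it needs the tungsten vaporizer removed to isolate soot-bearing particles, and its collection efficiency varies with coating. Keep the thermodenuder for occasional checks, since low-volatility material survives it.

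Both laser instruments can register tarry organics as black carbon, so include a purely smoldering sample to gauge that bias. With the SP-AMS, calibrate and quantify black carbon from C1+ to C4+ only, since smoldering smoke can inflate C5+ and larger clusters, probably through charring. Check that cutoff against a few thermal-optical filters. If the study actually needs the whole-aerosol ratio, divide laser-off AMS mass by SP2 black carbon mass, and report it separately from coating.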